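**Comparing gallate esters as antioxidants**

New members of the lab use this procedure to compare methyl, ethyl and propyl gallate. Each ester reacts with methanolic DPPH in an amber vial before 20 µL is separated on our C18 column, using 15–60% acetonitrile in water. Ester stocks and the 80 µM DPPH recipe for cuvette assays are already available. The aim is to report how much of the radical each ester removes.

1. Set aside the cuvette recipe, because water-rich gradients consume radical and can abolish even a 1 mM peak.
2. Run DPPH alone at 0.5–3 mM with the assay's gradient and volume, because losses depend on the setup.
3. Graph radical area (517 nm) over reduced-form area (330 nm) against concentration. Flattening, without detector saturation, shows that losses no longer dominate.
4. Work on that plateau, raising the ester concentrations to match. Treat 2.5 mM as provisional until your graph supports it, since it has not been widely verified.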